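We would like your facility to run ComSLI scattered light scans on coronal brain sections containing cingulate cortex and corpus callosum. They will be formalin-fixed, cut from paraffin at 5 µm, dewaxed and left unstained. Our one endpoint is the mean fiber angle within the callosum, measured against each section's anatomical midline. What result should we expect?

Crooked mounting would ordinarily threaten an angle measurement, but using the tissue's own midline cancels it. Removing the embedding medium also gives me pause, because scattering relies on optical differences between fibers and whatever lies around them. Wax probably increases those differences, and once it is gone, gray matter orientations are lost in noise. Your cingulate cortex will very likely look that way.

For this to mislead you, though, cortical pixels would have to enter the endpoint. Yours comes entirely from white matter, which stays measurable after dewaxing. Expect coherent callosal directions, roughly perpendicular to the midline where they cross it. Prepare the slides as planned, and we will scan them and average within your callosal outlines.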